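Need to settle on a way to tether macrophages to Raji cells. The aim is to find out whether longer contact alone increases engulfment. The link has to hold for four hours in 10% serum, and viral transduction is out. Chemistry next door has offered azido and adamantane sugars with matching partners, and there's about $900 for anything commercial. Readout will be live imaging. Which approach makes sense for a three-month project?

I'd use the azido sugar to biotinylate both cell types, then bridge them with NeutrAvidin. The link forms quickly, should hold for four hours in serum, and should leave money for dyes.

1. Grow both cell types with 25 to 50 µM Ac4ManNAz for 48 hours, with the macrophages in imaging chambers.
2. Wash, treat each with 25 to 50 µM DBCO-PEG4-biotin for 45 minutes, and wash three times.
3. Stain the Raji cells with a far-red tracker and pHrodo, so you can distinguish engulfment from overlap.
4. Coat only the Raji cells with about 100 µg/mL NeutrAvidin for 15 minutes on ice, then wash well. Add dilute cells to excess protein to limit clumping.
5. Add three Raji cells per macrophage, spin at 100 g for one minute, and allow 15 minutes to bind. Use HBSS for coating and binding, because the biotin in RPMI competes.
6. Add complete medium and image every three to five minutes, scoring contact duration and engulfment per contact.

Your key control is coated Raji cells blocked with free biotin, which have the same chemistry but cannot tether. Include untreated cells and a rituximab positive control. Also test tethering with low-dose rituximab, since contact may only help when an uptake signal is present. Use heat-inactivated serum to avoid complement effects.

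Spend the first two weeks confirming that pairs survive a gentle wash at four hours, then use the lowest biotin density that holds, since strong adhesion could itself promote wrapping.

If clumping persists or the protein coat increases uptake, switch to tetrazine and trans-cyclooctene, which give a fast covalent link. Direct azide to DBCO coupling is simpler, but slow between cells.

Adamantane with cyclodextrin lets you release contacts with a competitor, though its hold in serum would need testing. I'd avoid it here because the adamantane sugar itself can activate macrophages and increase engulfment, at least in RAW 264.7 cells, confounding a test of contact alone. If you need it later, first compare macrophages given vehicle, the adamantane sugar, amantadine or untagged sugar, using unmodified Raji cells.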